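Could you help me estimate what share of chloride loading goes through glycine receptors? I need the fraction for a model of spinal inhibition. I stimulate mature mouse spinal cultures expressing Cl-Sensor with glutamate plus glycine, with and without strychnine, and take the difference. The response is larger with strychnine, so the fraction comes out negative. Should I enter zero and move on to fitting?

Leave that parameter open for now. Subtraction assumes the same driving force in both conditions. Glycine receptors provide a shunt, and closing them can let glutamate depolarize the cell much further, pulling extra chloride through other pathways. Another 20 mV roughly doubles the level toward which passive chloride moves.

First, establish whether the extra signal is chloride. Run both conditions again with bath chloride reduced to about 8 mM using gluconate. If the enhancement goes away, influx is the likely source. If it stays, investigate acidification or optical interference. Monitor pH as well, since both glutamate and the solution change can affect it.

Next, record voltage under strychnine, the agonists, and everything together. Use gramicidin to preserve internal chloride, and check that the cell goes positive to its chloride reversal potential.

If strychnine enlarges the depolarization, your difference cannot give the receptor's share. Fit conductances using the measured voltages instead. This explanation still needs confirming in your cells, ideally by imaging both conditions at one clamped potential.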